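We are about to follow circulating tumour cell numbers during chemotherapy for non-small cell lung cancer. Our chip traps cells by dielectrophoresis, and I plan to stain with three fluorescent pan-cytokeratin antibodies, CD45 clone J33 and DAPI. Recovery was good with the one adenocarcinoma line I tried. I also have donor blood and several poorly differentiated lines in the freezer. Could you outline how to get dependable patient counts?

A quick run could report almost no tumour cells in a patient who has many. If cytokeratin is scarce, pooled direct conjugates can overlook around 90% of cells despite broad isoform coverage. Success with one line does not exclude this.

Build brightness with an IgG1-specific secondary, and replace J33, which it would also bind, with the IgG2a clone 5B1.

Trap, fix and permeabilise the cells. Work at room temperature in PBS with Fc block, 1% BSA and 0.05% Tween 20. Give unlabelled CK3-6H5, AE1 and AE3 30 minutes, starting at 5 µg/mL. Follow with 20 minutes in 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, about 1:11 CD45-PE 5B1 and 0.5 µg/mL DAPI. Wash three times after each incubation, then count nucleated, cytokeratin-positive, CD45-negative cells.

Thaw your other lines and set thresholds using the dimmest, alongside unspiked and no-primary controls. Measure recovery from replicate spikes of about 10, 100 and 1,000 cells. Small cells may escape trapping and cytokeratin-negative cells remain unseen, so cultured lines give only a guide to patient recovery.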